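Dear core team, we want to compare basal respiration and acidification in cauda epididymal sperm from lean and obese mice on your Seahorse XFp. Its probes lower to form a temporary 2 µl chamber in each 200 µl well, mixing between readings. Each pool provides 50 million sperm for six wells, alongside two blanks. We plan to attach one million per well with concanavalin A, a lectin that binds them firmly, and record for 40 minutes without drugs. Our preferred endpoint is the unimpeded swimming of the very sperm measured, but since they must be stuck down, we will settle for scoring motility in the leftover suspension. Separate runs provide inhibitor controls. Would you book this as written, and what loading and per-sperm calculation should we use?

Suppose the obese group reads lower. That could mean slower metabolism, but sperm with altered surface sugars might simply hold less well to concanavalin A and be mixed out of the chamber. Inhibitor runs would not separate those explanations, and neither would motility in the leftovers. A million mouse sperm is also crowded on a floor of roughly 11 square millimetres.

So do they have to be stuck down? Attachment concentrates scarce cells under the probe, but the instrument measures whatever is enclosed when it lowers. In a uniform suspension, that is 2 µl out of 200, or one percent. A million free sperm would put only 10,000 in the chamber, probably too few. But you have enough for eight million per well, which uses 48 million and encloses 80,000. From my general sense of sperm respiration, that could give a modest but usable signal. Mixing would then refresh the sample, and you could score swimming in the population you had just measured.

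Would they swim out during a reading? Some would, but others should enter, so I would drop that worry. Settling or gathering at surfaces matters more, because it would enrich the chamber, perhaps differently in poor swimmers. A dense suspension could also run down oxygen and pH throughout the well. Both are real risks, and both can be examined in one run.

I would therefore book an uncoated suspension pilot, with two, four and eight million sperm per 200 µl from each group, plus your two blanks. Look for rates proportional to concentration, without upward creep across cycles, and for oxygen and pH to recover after mixing. Plan on eight million for the comparison, stepping down if it fails those checks. At 40 minutes, sample each well, dilute equally and score motility immediately.

Divide the blank-corrected rates by concentration times chamber volume, which is 80,000 sperm at 40 million per millilitre, rather than by the eight million loaded. I am fairly confident in this design, although absolute rates will remain approximate because they assume an even suspension.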